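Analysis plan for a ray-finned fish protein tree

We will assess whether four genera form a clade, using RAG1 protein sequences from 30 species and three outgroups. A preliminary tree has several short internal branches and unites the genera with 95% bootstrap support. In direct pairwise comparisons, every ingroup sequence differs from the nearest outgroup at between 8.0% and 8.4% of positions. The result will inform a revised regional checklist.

Alignments like this arise as lineages inherit an ancestral protein and accumulate their own substitutions. Where some change much faster than others, chance matches can pull them together and leave the slow lineages in a spurious group defined by ancestral residues. Such circumstances call for ranking divergence independently of the tree through successive removals of the fastest sequences.

Here, all ingroup sequences are almost equally distant from the outgroup, at distances low enough that saturation is unlikely to conceal rate differences. There is no slow subset to be left behind. We will therefore use the standard analysis.

We will inspect the alignment, confirm orthology, select a substitution model, and infer a maximum likelihood tree with 1,000 bootstrap replicates. We will repeat the inference under a second suitable model and with each outgroup in turn. If the four genera remain together with strong support, we will accept the clade provisionally. The checklist will state that the evidence comes from one gene, whose history may differ from that of the species.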